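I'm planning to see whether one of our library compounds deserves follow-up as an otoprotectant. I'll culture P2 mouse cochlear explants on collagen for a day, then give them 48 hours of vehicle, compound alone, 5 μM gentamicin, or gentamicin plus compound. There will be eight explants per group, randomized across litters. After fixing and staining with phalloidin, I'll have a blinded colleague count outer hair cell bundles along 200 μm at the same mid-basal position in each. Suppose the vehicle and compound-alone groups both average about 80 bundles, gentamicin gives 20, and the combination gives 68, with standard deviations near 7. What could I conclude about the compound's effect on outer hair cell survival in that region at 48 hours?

Start with what the counts mean. Three rows of outer hair cells along 200 μm should hold roughly 80 cells, so your controls look intact. Gentamicin removes 60 bundles, and the compound spares 48 of them, or 80% of the loss. With eight explants per group and standard deviations near 7, that difference has a standard error of about 3.5, which makes chance a poor explanation.

Could the sampling mislead you? Gentamicin damages the base more than the apex, but you count at a fixed position. Randomizing across litters and blinding the counter deal with the other obvious biases. The collagen might bind some drug, but every explant sits on it, and the gentamicin clearly works.

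Now consider what goes into the wells. A solvent such as DMSO can itself alter drug injury, so I am assuming the gentamicin group receives the same vehicle. The compound might generate extra hair cells or crowd them together, but alone it leaves the count at 80, and replacing so many bundles within two days is implausible. It might bind gentamicin or block its entry, but that would explain the protection without undoing it.

The stain deserves more thought. Phalloidin marks actin, and a hair cell can lose its bundle while remaining alive. An orderly bundle is good evidence that a cell is still there, so the 68 is fairly secure, but the 20 could understate survival with gentamicin alone. Fortunately, phalloidin also shows cuticular plates and the scars that supporting cells form where hair cells have been lost. After two days of exposure, I would expect most gaps to reflect real loss.

I would conclude that the compound substantially protects mid-basal outer hair cells at 48 hours and deserves follow-up, reporting the result as 80% of bundle loss prevented. As one check, have your colleague confirm in the same preparations that the gaps contain scars rather than bare cuticular plates. I am very confident about bundle preservation and fairly confident that it reflects better survival, though this does not establish lasting protection or preserved hearing.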